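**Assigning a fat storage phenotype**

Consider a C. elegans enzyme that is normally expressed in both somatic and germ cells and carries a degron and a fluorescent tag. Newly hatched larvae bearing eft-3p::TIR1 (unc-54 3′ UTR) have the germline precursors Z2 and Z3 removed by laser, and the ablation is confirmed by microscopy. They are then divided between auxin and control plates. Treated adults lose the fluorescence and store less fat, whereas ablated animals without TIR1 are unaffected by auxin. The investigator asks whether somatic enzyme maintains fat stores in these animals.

Removing Z2 and Z3 left these animals without germ cells before treatment began. In intact worms, this driver can strongly deplete germline protein, so a somatic claim requires measuring the target in germ cells and comparing germline-only with single-tissue depletion. Evidence for that effect is limited and mixed across laboratories, so check it if you extend the work to intact animals. Here, all depletion must be somatic. Compare fat between the treated and control groups as usual, and conclude that somatic enzyme maintains fat stores in animals lacking a germ line.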